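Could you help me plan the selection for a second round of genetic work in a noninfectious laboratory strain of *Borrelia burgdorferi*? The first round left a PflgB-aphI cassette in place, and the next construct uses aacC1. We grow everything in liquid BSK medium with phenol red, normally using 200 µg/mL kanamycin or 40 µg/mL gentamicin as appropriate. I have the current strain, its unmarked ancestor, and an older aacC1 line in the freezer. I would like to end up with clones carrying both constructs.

Plan on 200 µg/mL kanamycin with no less than 80 µg/mL gentamicin, and check that dose on your current strain before electroporating. Its kanamycin cassette can give partial protection against gentamicin. Expect the inhibitory concentration to be near 80 µg/mL instead of 20, which means your usual 40 could let untransformed cells through.

First, thaw all three strains. The aphI parent tells you how high the dose must be, the aacC1 line tells you how high it can be, and the ancestor supplies the baseline.

Next, make twofold gentamicin dilutions giving final concentrations of 10 to 640 µg/mL, and include wells without drug. For each strain, combine 100 µL of culture at 20,000 cells/mL with 100 µL of drug at twice its final strength, at least in duplicate.

Keep the plate at 34°C under 5% CO2 for four days or longer, then search at least five dark-field views in every well. Score any swimming spirochete as growth. Give the plate several additional days and note which wells become orange or yellow. The lowest dose with red medium and no motility is the minimum inhibitory concentration (MIC).

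Then pick a dose that meets or exceeds the parent's MIC while staying far below the aacC1 line's. That marker usually protects against several hundred µg/mL. If the parent's MIC is 80, I would try 160, since a real selection holds more cells for longer. That margin is my judgment and has not been validated in sequential transformations.

Finally, take a no-DNA sample through the full selection at the same cell density, and confirm your clones by PCR. If that control grows, growth in the other wells proves nothing. Any candidates you have already picked at 40 need passaging at the new dose alongside the parent before PCR. Repeat the titration if you change background or cassette, or move to semisolid plates.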